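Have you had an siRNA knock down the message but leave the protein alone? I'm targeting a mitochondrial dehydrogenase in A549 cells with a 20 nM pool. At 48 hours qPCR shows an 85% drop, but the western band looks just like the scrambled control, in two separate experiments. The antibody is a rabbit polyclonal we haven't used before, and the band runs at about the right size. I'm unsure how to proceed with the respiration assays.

That pattern is common, and my best bet is that 48 hours is too early. Many mitochondrial enzymes last for days, so the protein falls mainly as cells divide. I'd hold the respiration assays until you've shown a loss of protein or enzyme activity.

- Test slow turnover by blotting at 72, 96 and 120 hours, with qPCR alongside. Split and retransfect at 10 to 20 nM around day three to keep the cells dividing and the message low.
- The antibody is the next suspect, since an untested polyclonal can recognize a related or unrelated protein of the same size. Try a knockout lysate or a second, knockout-validated antibody. You can use the latter on your existing lysates now.
- A saturated blot can hide a partial drop. Load 100%, 50% and 25% of your control lysate and normalize to total protein.

If the band fades, run respiration at its lowest point, ideally down at least 70%. Reseed the day before, normalize to cell number, and confirm any phenotype with two individual siRNAs. If enzyme activity falls but the band stays, distrust the antibody and go ahead. If a validated antibody still shows little change by day five or six, switch to sustained depletion with inducible shRNA or CRISPRi.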